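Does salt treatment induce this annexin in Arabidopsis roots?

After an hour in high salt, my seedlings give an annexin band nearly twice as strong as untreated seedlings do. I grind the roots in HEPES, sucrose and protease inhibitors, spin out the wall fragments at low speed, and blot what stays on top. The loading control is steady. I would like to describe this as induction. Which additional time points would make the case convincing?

Best answer: You are extracting a membrane-binding protein without detergent and then throwing away a pellet. Membranes can come down with those wall fragments. If treatment makes less annexin sediment, your band will strengthen without any new protein. More time points and a steady loading control cannot distinguish that from induction.

Start with your existing time point. Grind one portion of roots into SDS sample buffer, boil it, and blot the entire extract uncleared. Process a matched portion your usual way, setting aside some input and noting the g-force. Resuspend the sediment in as much liquid as you took off, then boil and load the same volume of each fraction. Their combined signal should approximate the corresponding input.

Now compare sediment/(sediment + supernatant) between treatments. A smaller value with a constant total indicates redistribution, provided you ground the samples equally well. Only a higher total supports accumulation and justifies looking at transcription.

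I cannot predict the size of this effect in roots, so measure it in several independent harvests.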